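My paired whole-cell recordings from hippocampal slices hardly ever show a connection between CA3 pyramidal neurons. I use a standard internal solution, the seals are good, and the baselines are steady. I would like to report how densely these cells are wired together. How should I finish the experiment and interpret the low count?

Compare your internal with an ATP/GTP-free one before blaming biology or severed axons. Patching can itself mask these connections, possibly because approaching pipettes spill nucleotides, so clean recordings may show 1% or less where 4–5% is otherwise detectable. Interleave the solutions in separate, matched slices, testing about 500 directions each and watching for rundown. Compare connections per tested direction, with intervals clustered by animal. A clear rise without nucleotides indicates masking. The evidence is limited and preparations may differ, so until you have checked, report only a detection rate and your solution.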